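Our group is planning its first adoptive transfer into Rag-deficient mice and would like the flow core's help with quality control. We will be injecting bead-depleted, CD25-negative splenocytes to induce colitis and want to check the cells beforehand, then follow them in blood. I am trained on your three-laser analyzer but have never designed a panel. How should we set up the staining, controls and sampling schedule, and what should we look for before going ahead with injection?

Use one panel for both the inoculum and blood. Assuming violet, blue and red lasers, try CD45 BV510, CD3 FITC, CD4 BV421, CD8 PerCP-Cy5.5, CD19 PE-Cy7, CD25 PE, Foxp3 APC and a near-infrared fixable viability dye. Detect CD25 with a clone that your depletion antibody does not block, such as PC61 after 7D4.

Titrate the antibodies and rehearse on a spare spleen. Stain a million cells with viability dye in PBS, add Fc block, surface stain for 20 to 30 minutes cold, then use a Foxp3 fixation buffer kit. Bring unstained cells, single-stain compensation controls, and fluorescence-minus-one controls for CD25 and Foxp3.

On transfer day, run surface-stained samples from before and after depletion, keeping the inoculum on ice. Gate live CD45+ singlets and collect at least 10,000 CD4 T cells. Reasonable criteria for injection are viability above 85 to 90% and CD25+ cells down from about 10% to below 1% of CD4s. If depletion falls short, repeat it on a fresh column. Foxp3 can be read afterward, and some positives will remain because not all Tregs express CD25.

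Before injecting, calculate and record the CD4 dose per mouse (viable cells times CD4 fraction). Aim for about 3 million, or roughly 20 million splenocytes. Twice that can prevent colitis, because a large CD4 pool given with B cells and residual Tregs can rebuild regulation. The threshold may differ in your facility, so pilot your dose.

Collect about 50 microliters of blood into EDTA at weeks two, four and six, lyse red cells and add counting beads. Include an uninjected Rag mouse for background. Look for expanding CD4 cells with few Tregs, but weigh twice weekly and check stools too, since engraftment alone does not establish colitis.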